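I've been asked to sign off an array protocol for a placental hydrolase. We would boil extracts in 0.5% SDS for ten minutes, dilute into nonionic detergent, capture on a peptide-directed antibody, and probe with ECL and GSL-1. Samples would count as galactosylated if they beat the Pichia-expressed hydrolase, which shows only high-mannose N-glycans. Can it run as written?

The obvious worry is glycoproteins riding along with the target, but the SDS boil should release those.

What holds me up is that every call rests on one comparator whose silence nobody plans to measure. When a comparator produces the signal too, the gap closes and real effects get missed. The same problem arises in tagging pain neurons in mice, where early labelling catches cells responding to the needle, so even saline controls count high.

Our saline is the yeast hydrolase. If it binds, I'd report galactosylated samples as negative. And it can: yeast protein without detectable galactose can give ECL and GSL-1 signals above a galactosylated form's, and bind EEL too. Cross-reaction with mannose is only a candidate explanation, and other labs' results are mixed.

So I won't sign yet. I'll titrate the yeast protein against buffer-only spots, and make negatives from the placental protein, with β1-4-galactosidase for ECL and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. I'll include mock digests, verify removal and recheck capture. Positives must exceed the digested mean by three standard deviations and drop on digestion.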